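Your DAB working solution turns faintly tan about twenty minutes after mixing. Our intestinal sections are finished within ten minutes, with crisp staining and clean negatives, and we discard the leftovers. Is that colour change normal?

Yes, that is normal. DAB slowly oxidises once it is mixed with peroxide, and a faint tan after twenty minutes is no concern when your staining is crisp and your negatives are clean.

Carry on mixing it just before use, keeping it out of bright light and putting leftovers in your DAB waste. If a batch ever turns dark brown straight away or forms a precipitate, remake it in a clean tube with fresh tips, since a trace of HRP reagent can set it off.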